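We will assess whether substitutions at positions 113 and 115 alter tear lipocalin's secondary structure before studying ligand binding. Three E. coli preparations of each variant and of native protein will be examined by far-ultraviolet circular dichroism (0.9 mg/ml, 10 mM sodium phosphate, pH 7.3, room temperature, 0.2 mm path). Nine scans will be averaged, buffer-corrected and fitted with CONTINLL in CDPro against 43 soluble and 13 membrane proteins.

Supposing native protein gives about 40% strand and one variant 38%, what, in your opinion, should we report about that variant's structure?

Your signal starts with the backbone of the purified protein in solution. At 0.9 mg/ml in a 0.2 mm cell, with dilute phosphate, enough light should pass down to about 190 nm, and subtraction removes the buffer's contribution. Conversion to mean residue ellipticity then carries over any concentration error. A few percent could shift the fitted strand content by a point or two, but would hardly conceal substantial unfolding, which changes spectral shape.

Next, CONTINLL divides that signal among reference spectra. The membrane proteins could bias the absolute fractions slightly, but soluble proteins dominate the set, and the fit favours spectra resembling yours. Both samples also share that bias. To hide a real change, it would have to act very differently on two closely related proteins, which is unlikely. What the final fractions leave behind is information about local packing and side-chain orientation.

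I would report that the variant shows no appreciable change in secondary structure by far-UV CD, with about 38% strand against 40% for native protein, consistent with a retained lipocalin barrel. Two points is within the method's uncertainty and should not be described as strand loss. Show the overlaid spectra and proceed to ligand binding.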